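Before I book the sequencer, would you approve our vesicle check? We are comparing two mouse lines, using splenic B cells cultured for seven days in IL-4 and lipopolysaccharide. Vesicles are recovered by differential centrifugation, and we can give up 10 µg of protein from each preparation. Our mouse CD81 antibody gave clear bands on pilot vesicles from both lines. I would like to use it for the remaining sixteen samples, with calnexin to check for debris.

The usual approach is to qualify B-cell vesicles by CD81, and its flaw is that it can reject good preparations from cells grown in IL-4 alone. Those need CD9, since neither CD81 nor CD63 shows up consistently. Your medium also contains lipopolysaccharide, which gives strong vesicle CD81, so the problem does not apply. Your pilots agree. Go ahead with the antibody you have.

Prepare each 10 µg aliquot in non-reducing SDS buffer. Give every gel a cell lysate lane and a lane of cell-free medium that has been through the same centrifugation. Once Ponceau staining confirms the loading, cut the membrane close to 50 kDa. Incubate the low-molecular-weight half with anti-CD81 and the other half with anti-calnexin.

Approve each preparation that has a distinct CD81 band above the medium control and no detectable calnexin, as long as calnexin is visible in the lysate. Should a sample lack CD81, use a positive pilot to confirm that detection worked before excluding it. These are standard preparation checks, so still assess the RNA before making libraries.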